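Materials that stick to themselves can give less signal as their concentration rises. Consider soap-like compounds, whose binding to bacterial lipids is measured by the glow of a dye they displace. The glow climbs with dose and then can fall, probably because clusters of compound and lipid trap and dim the dye. Anyone sampling only beyond such a peak underestimates the effect.

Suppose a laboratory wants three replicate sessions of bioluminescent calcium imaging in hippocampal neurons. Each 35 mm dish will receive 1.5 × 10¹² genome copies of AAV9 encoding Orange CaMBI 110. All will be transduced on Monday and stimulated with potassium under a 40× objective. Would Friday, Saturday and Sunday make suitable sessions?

This calendar conceals a rising concentration series, and its upper end may lie past the peak. Days of expression correspond to the dose of compound, and bioluminescence to the dye's glow. Later sessions would give weaker responses, easily mistaken for poor reproducibility.

Overexpressed Orange CaMBI 110 collects into fluorescent dots, or puncta, and affected cells emit little bioluminescence and ignore stimulation. The analogy cannot supply the timing, but limited experience at this dose puts usable cells at day 4 and extensive aggregation at day 5. Stagger the transductions across Monday, Tuesday and Wednesday so that each session falls on day 4. Inspect fluorescence daily from day 3, exclude punctate cells before viewing responses, and report the fraction excluded from each replicate.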